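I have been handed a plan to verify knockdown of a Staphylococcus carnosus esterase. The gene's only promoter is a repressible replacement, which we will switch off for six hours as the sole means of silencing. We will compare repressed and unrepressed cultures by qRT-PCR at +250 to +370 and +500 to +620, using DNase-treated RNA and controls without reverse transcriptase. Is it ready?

Leftover chromosomal DNA is the obvious worry, but the DNase and controls cover that.

What catches my eye is that both assays lie well beyond the point of intervention. Anything that preserved that stretch would deceive them equally. With antisense knockdown, the paired site can vanish while downstream RNA lingers, possibly after cleavage, giving a false negative. Labs differ on this, so in an antisense experiment I would check with one primer inside the targeted region and one outside.

But that requires a message that keeps being made and is then attacked at one spot. Here nothing pairs with it. Closing the only promoter reduces production of the front and back alike, so either amplicon can report the shutdown. I will run the plan with the primers we have.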